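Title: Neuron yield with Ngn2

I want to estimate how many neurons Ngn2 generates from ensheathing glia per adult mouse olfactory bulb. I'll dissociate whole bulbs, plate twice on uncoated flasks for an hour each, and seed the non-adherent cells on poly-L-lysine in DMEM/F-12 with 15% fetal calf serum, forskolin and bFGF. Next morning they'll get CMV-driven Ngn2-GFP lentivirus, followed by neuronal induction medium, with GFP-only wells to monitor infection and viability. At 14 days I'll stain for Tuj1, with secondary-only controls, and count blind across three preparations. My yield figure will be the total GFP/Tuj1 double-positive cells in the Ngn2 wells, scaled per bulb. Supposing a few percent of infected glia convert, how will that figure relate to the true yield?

I'll start with what a whole bulb releases: ensheathing glia, astrocytes, fibroblasts, microglia and neurons, plus many neuroblasts that arrive continually from the rostral migratory stream, even in adults. Most mature neurons will die on dissociation, but the immature ones survive better, and they already express Tuj1.

Two one-hour platings remove fast-adhering fibroblasts and microglia. Neuroblasts, young neurons and many astrocytes stay suspended with the ensheathing glia, then attach to poly-L-lysine. One night in serum won't clear them. Lentivirus infects non-dividing cells and CMV isn't specific to glia, so they can acquire GFP, after which induction medium supports their survival. At day 14, a resident young neuron is GFP/Tuj1 double-positive just as a converted cell is. Secondary-only controls can't reveal this, because the staining is real.

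Would there be enough to matter? As a rough illustration, if 3% of 10,000 infected glia convert, I get 300 neurons, and just 300 infected resident neurons surviving alongside them would double the count. That is quite plausible from this tissue. Any converted astrocytes would add to it.

Going the other way, some ensheathing glia are left in debris or on the flasks, some escape infection, and some new neurons die or wash off during staining. Those losses limit what this protocol yields, but I can't rely on them to cancel a background of the wrong cells.

So I expect your figure to overestimate the true yield from ensheathing glia, possibly severalfold. Stain and count the GFP-only wells for Tuj1 too, and subtract that background at matched infection rates. Even the difference may run high, since Ngn2 can push progenitors and astrocytes towards neurons. To attribute the yield to ensheathing glia, purify them first, for example by p75 sorting, and check that Tuj1- and doublecortin-positive cells are essentially absent at infection.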